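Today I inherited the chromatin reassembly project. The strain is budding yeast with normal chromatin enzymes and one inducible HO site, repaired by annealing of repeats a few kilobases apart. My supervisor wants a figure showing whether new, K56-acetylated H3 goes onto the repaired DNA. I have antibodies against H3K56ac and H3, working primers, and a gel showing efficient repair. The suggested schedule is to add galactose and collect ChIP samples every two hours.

Before choosing time points, I need to ask whether the mark will survive until I add formaldehyde. ChIP sees only what has been deposited and not yet erased. Sirtuins, presumably Hst3 and Hst4, appear to deacetylate K56 so promptly at a repaired break that H3K56ac per H3 barely moves. I could follow the schedule perfectly and miss the event. Nor can I trust the checkpoint to suppress Hst3 enough after one repairable cut.

So the essential change is to inhibit removal. I'll divide the culture between two flasks and put 25 mM nicotinamide in one when I add galactose, keeping it there to the end.

Two-hour gaps also worry me. The signal declines even in nicotinamide, perhaps because histones are exchanged. I'll track cutting and product formation in both flasks and crowd my samples around the first appearance of product. I'll also save protein for a Rad53 blot, in case the drug shifts the checkpoint response.

Each chromatin preparation will supply an input, an H3K56ac IP and an H3 IP. I'll run primers about 0.6 kb from the cut and at an unbroken locus, calculate R = (H3K56ac IP/input)/(H3 IP/input), and express it relative to the sample taken before galactose. The loci get separate panels so that a global drug effect stays visible.

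I would be persuaded by a temporary increase beside the break in nicotinamide, without a matching increase in the plain flask or at the unbroken locus. Whether chromatin reassembled at all is something I'll read from H3 loss and return.

Should the treated trace stay level too, I'll blot bulk H3K56ac to see whether the drug worked, try the antibody on an rtt109 deletion, and check whether transcription gives my site a high baseline.

This expectation rests on one break system and strain background, with the enzyme unidentified. I'll run a pilot to find our own peak's size and timing.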